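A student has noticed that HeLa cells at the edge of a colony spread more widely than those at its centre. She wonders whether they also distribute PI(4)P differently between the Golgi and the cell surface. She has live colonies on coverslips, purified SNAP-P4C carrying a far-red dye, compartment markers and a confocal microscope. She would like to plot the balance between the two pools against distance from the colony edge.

Most people would first prepare a digitonin coverslip for the Golgi and a saponin coverslip for the surface. Consider what that yields.

Background-subtracted intensity is roughly detection efficiency times unoccupied lipid, or S = eL. Her index is therefore S(Golgi)/S(surface) = [e(Golgi)/e(surface)] × [L(Golgi)/L(surface)]. Both signals must come from one cell, which separate coverslips cannot supply, and both efficiencies must be appreciable. With antibodies, each detergent leaves one efficiency very low. SNAP-P4C escapes that restriction, labelling surface, Golgi and endosomes together as follows.

Fix for 20 minutes at room temperature in 4% paraformaldehyde with 0.2% glutaraldehyde, prewarmed to 37°C. Quench in 50 mM ammonium chloride for 20 minutes. Stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold, then post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature.

Calculate the index from marker-defined masks. The efficiencies may differ, so it is relative. Because support is mostly qualitative, confirm that PI4KIIIβ-IN-10 lowers it and GSK-A1 raises it.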